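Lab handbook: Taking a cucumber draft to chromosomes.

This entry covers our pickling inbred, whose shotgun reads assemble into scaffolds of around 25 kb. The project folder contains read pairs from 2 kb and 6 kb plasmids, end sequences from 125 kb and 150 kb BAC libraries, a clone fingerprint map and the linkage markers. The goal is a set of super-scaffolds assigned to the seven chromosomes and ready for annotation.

Always make intermediate-range joins before loading the BAC ends. Accept no join with fewer than two supporting observations.

1. Apply the plasmid pairs in increasing insert size, then compare scaffold length with the BAC inserts. At 25 kb, a BAC reaches five or six scaffolds ahead. Neighbors end up in separate, interleaved chains, which can nearly double the apparent length. Deep end coverage does not prevent this, and fingerprints lack the resolution to repair it. Skip to step 5 only if scaffolds already approach BAC length.

2. Download an independently assembled, collinear cucumber cultivar. A rough draft will do, because it is usually continuous where ours breaks. Avoid distant or rearranged relatives. If nothing qualifies, sequence 40 kb fosmid ends to replace steps 3 and 4.

3. Align the two drafts and chain strong hits into unique anchors by dynamic programming. Tolerate short gaps, since repeats differ between cultivars. Base the identity threshold on their single-copy divergence so that true matches pass.

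4. Connect our scaffolds wherever their anchors follow one another along a single scaffold of the other cultivar. Take only order, orientation and approximate gap length. Copied bases would falsify later variant calls. Expect this step to matter most.

5. Add the 125 kb library, follow with the 150 kb library, and place the results on the maps. The pieces should now be long enough for BACs to connect true neighbors.

6. Compare total span with genome size, treating a large excess as likely interleaving. Calculate that size from the original scaffolds and unassembled reads, because borrowed gaps describe the other plant.

7. Plot linkage position against sequence position, since this procedure has had limited validation and can mask real rearrangements. Conflicts that independent drafts share suggest map errors. To assess completeness, count full-length cDNAs aligning intact to mapped sequence and confirm that unplaced pieces hold few genes.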